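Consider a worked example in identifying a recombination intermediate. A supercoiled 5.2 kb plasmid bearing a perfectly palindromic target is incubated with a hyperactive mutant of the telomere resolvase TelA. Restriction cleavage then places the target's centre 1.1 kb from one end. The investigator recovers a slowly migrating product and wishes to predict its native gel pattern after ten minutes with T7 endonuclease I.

The dominant fragments should equal the centre-to-end distances, a = 4.1 kb and b = 1.1 kb. Such junctions behave as if cleaved on all four strands, so the conventional two-strand products (a + b, 2a and 2b) are usually minor. Central asymmetry does not dependably restore them, as one site can give either outcome. Single arms support a junction assignment provided that neither untreated junction nor digested linear substrate shows them. The mechanism is unproven and the evidence comes from one system, so check the proportions with a time course.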